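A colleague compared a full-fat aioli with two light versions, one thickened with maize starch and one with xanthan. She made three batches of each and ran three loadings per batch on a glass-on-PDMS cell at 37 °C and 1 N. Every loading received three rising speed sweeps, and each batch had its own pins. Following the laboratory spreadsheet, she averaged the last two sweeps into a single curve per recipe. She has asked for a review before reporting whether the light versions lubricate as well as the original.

Restore sweep 1, and compare the recipes separately at each sweep number, averaging only across fresh loadings. Aioli changes as it is sheared and kept warm, so the three sweeps describe three successive states. Friction can fall further in starch- and gum-thickened products than in full-fat ones, especially between the first two sweeps. The spreadsheet may therefore omit the very stage at which the light versions lubricate worst. Averaging all three would still dilute that difference.

Rework the analysis as follows.

1. Verify that all loadings shared one history, including the rest before each sweep, for example five minutes.

2. For sweep k at speed v, calculate Σ_j μ_jk(v)/3 over the three loadings in a batch. Then take the mean and standard deviation of the three batch means for each recipe.

3. Draw three panels, one per sweep, with all recipes plotted against log speed. The first shows nearly intact aioli, and the others show increasingly worked material.

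4. Compare recipes within each panel. Keep the slowest speeds and locate the boundary friction peak, where the light versions may differ most.

5. Calculate (μ₁ − μ₃)/μ₁ at that peak for every loading, and compare this fractional drop between recipes.

6. Look at successive loadings on the same cleaned pins. If high initial friction returns with each fresh portion, permanent wear cannot explain the drop. Drops that depend on the recipe also point to sample change, although running-in may contribute. A drop seen only on new pins suggests conditioning, which would justify excluding the affected sweep.

Pool sweeps only if they agree within replicate scatter for all three recipes. Otherwise, any claim of equal lubrication should name the sweep it applies to. Avoid extending that claim to eating quality, since no sweep is established as the best model of the mouth.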